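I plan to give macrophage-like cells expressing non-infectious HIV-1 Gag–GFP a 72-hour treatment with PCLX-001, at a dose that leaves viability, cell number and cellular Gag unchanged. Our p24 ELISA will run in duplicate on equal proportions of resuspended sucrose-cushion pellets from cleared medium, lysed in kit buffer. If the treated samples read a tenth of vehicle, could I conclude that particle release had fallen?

Toxicity is the obvious objection, but your dose leaves the cells alive and making Gag.

What catches my eye is a signal with two possible sources being assigned to one, which inflates that one's share. In gel shift assays, for instance, DNA freed by preventing precipitation gets counted as DNA released from a specific protein complex.

For that error to arise, the second source must reach the assay. In whole medium it does: myristoylation inhibitors such as yours can roughly triple p24 while particles vanish, probably because unassembled Gag leaves the cells in soluble form.

Your samples, however, are cushion pellets. Soluble Gag stays above the sucrose and is discarded, so the ELISA receives the particle fraction. Run it as planned, divide treated by matched vehicle, and report that result as about 90% less particle-associated Gag released.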